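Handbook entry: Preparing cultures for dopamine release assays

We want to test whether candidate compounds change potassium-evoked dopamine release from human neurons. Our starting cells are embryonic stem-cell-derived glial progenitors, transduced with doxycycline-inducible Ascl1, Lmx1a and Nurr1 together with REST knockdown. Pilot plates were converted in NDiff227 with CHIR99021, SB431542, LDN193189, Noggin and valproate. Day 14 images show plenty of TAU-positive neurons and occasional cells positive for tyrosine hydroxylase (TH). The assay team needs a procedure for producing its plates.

A release assay needs enough dopamine-producing cells, so change the medium before scaling up.

1. Add 2 µg/mL doxycycline in glial medium the day after transduction, and maintain it to keep the factors expressed.
2. On day 3, switch to Neurobasal with B27, omitting all five pilot additives. This step matters most. The pilot recipe suits glial progenitors poorly, and replacing it can raise TH efficiency roughly tenfold. Both NDiff227 and CHIR99021 hold efficiency down.
3. Provide customary trophic support with 2 ng/mL GDNF, 10 ng/mL NT-3, 2 µM LM22A-4 and 0.5 mM dibutyryl-cAMP.
4. On day 14, count TH-positive cells per well and among TAU-positive neurons, since TAU alone hides the difference. Include pilot-medium wells from independent batches, because the evidence for this recipe is limited.
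5. Stain for DDC to support dopaminergic identity, and for Ki67 and GFAP because unconverted glia keep dividing.
6. Confirm potassium-evoked release around day 21 before testing compounds. Do not assume maturity, as pacemaker firing may still be absent weeks later.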